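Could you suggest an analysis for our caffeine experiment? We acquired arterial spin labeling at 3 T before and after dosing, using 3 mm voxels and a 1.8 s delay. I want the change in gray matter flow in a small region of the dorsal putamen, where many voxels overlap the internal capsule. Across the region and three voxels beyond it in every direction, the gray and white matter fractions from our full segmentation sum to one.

The usual regression on gray and white matter has one relevant flaw: beside sulci or ventricles, it credits labeled water in cerebrospinal fluid to gray matter, inflating cortical signal by about a tenth. Your fractions leave no room for fluid in any kernel, so the usual model is right here. A fluid column would contain only zeros.

Fit the difference signal as ΔM = pGM·mGM + pWM·mWM by least squares over 5×5 voxels, where p denotes tissue fraction. Convert the pure gray signal, mGM, to flow, average over your region, and compare sessions within participants.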